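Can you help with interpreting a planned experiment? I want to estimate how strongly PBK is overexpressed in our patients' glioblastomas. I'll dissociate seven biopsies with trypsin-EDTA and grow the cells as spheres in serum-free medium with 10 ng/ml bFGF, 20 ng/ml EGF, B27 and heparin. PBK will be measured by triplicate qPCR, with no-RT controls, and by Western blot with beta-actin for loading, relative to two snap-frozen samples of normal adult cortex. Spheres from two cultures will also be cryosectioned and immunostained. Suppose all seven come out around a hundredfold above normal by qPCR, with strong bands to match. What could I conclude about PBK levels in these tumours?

You could conclude that the sphere cultures express about a hundredfold more PBK mRNA than normal cortex, with abundant protein. You could not assign that figure to the patients' tumours.

PBK is a mitotic kinase whose expression closely follows proliferation. EGF and bFGF drive division, and sphere culture selects the cells that grow best, whereas only a fraction of cells in a biopsy are cycling. Adult cortex barely divides, so its baseline is very low. Even normal neural progenitors grown in your medium could come out far above it. The tumours may well overexpress PBK, but culture probably inflates the difference, possibly by a large factor.

Agreement among all seven does not resolve this, because they share the same medium. The Westerns and sphere sections also measure cultured cells.

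Snap-freeze part of each biopsy before dissociation and compare it directly with cortex, preferably from more than two donors. Staining original tumour sections for PBK and Ki-67 would then show how much of any increase reflects dividing cells.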